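Adenosine deaminase for long-term culture of young wing discs

Expect adenosine deaminase (ADA) to improve long-term culture of Drosophila wing discs dissected about 72 hours after egg laying. This rests on bench experience, and neither the size of the benefit nor what improves is established. ADA may clear extracellular adenosine that inhibits proliferation, but this has not been shown in these cultures. Better handling or a different medium batch could also explain the improvement, in which case ADA would be unnecessary.

A workable dose is 8.3 ng/ml ADA (Roche 10102105001), or 41.5 µl of a fresh 10 µg/ml dilution per 50 ml. Record the lot and specific activity. Add it to an established medium for long-term wing disc culture. You can leave out the juvenile hormone analogue methoprene, which brought no noticeable benefit in the same setting.

For live imaging, mount discs between a coverslip and a porous polycarbonate membrane, with spacers about 50 µm thick, in 1 ml of medium. Take spinning disc stacks with 1 µm steps every 10 minutes for up to 12 hours at 22 °C.

Measure growth by volume, because disc proper cells start to become taller and narrower at this age, so area alone can underestimate growth. Induce sparse cytosolic GFP clones with a 4-minute heat shock at 37 °C, 12 hours before dissection. Segment them in three dimensions and average three consecutive frames for each hourly volume. Calculate the growth rate as ln(V₂/V₁)/(t₂ − t₁), and plot hourly rates, since an overall average can hide a plateau. As a rough guide to good growth under these conditions, expect disc proper clones to double in volume in about eight hours.

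Whether ADA rescues stalled growth is not established, so check before calling a plateau intrinsic.

On two days, split sibling discs between ADA and vehicle in one medium batch, and compare mitoses or clone growth at 8–12 hours. If ADA does better, keep it. If both grow well, it is optional. If both stall, examine enzyme activity and dose, dissection damage, mounting, light exposure and base medium. If you cannot compare, include ADA.

The benefit is not established for older discs, culture at 25 °C or runs beyond 12 hours. If your discs already grow steadily for as long as you need, keep your usual medium. When setting up long cultures of young discs from scratch, start with ADA and without methoprene.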